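Dear student,

A detector needs only the small feature that it responds to, and that feature may outlive the specimen around it. Antibodies against one sugar-bearing lipid illustrate this. Protein blots seem the wrong place to find their target, yet pre-B leukaemia extracts give numerous bands. Proteins probably carry similar sugar tips, which come through the gel and transfer intact.

Milk stored in ethanol offers another example. Its bacteria seem too damaged to protect their DNA from an enzyme added to clear away host DNA. Nevertheless, enough can escape for rare organisms to be detected. The reason is unknown, so these cases share a pattern and not necessarily a mechanism. I thought of both when reading your outline.

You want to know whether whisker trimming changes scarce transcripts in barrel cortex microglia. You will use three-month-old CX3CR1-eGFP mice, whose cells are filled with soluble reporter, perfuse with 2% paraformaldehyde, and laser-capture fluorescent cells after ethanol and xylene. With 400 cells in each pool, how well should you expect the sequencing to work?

The outline takes for granted that your marker would vanish unless secured. Yet eGFP, like the sugar tips and bacterial DNA, only has to remain detectable after its ordeal. Meanwhile, even moderate fixation reduces RNA recovery and integrity. Scarce transcripts are likely to suffer most, and you could miss a real response to trimming.

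You can find these cells without any aldehyde. Don't simply freeze the brain untreated, because that usually leaves weak fluorescence. The particular answer for this tissue is sucrose, which may work by reducing freezing injury and leakage. It keeps bright cells distinguishable through dehydration, and RNA integrity numbers above 8 are attainable despite the long soak.

Flush with 20 ml of PBS, follow with 20 ml of 20% sucrose, and refrigerate the brain in 30% sucrose until morning. Freeze it in isopentane at −40 °C. On your first slide, confirm that cells show after at least an hour under vacuum, and measure RNA integrity from what you leave behind.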